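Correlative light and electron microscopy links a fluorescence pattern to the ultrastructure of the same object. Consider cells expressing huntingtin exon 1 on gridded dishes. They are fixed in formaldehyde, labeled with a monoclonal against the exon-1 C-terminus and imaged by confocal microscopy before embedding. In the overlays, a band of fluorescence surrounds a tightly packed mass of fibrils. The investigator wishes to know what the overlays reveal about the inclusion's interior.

A quick reading would conclude that the packed fibrils keep antibodies out, although neither image establishes this. The micrograph shows packing, and the fluorescence shows where one clone bound. An interior left dark by that clone may be labeled by another IgG under identical conditions.

The test belongs before embedding. Label parallel dishes with both the C-terminal antibody and an antibody to the pure proline repeats, choosing different host species. Avoid retrieval, which may disturb the differences of interest, and include untransfected controls. Screen more than one repeat clone, because performance varies with glutamine length and specimen. For all inclusions appearing in either channel, overlay the two central intensity profiles and classify each antibody's result as ringed, filled or unlabeled.

When the second antibody fills the band, general exclusion becomes unlikely however dense the core appears, and the supported conclusion is unequal epitope availability. When every antibody stays peripheral, restricted penetration cannot be distinguished from masked or lost epitopes. The molecular basis of these patterns is unknown, and penetration may be limiting in some preparations, so each protocol needs its own comparison.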